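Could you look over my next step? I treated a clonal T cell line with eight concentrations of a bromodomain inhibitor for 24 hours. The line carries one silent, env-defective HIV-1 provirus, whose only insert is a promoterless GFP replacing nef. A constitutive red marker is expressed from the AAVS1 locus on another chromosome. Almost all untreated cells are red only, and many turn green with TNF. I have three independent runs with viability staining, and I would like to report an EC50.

An ordinary concentration-response fit will do. I would worry about artificial silence if a constitutive cassette sat between the tat/rev coding exons, where it can deplete Tat and Rev. Your red marker is on another chromosome, so it cannot interrupt that intron. Every well also contains the same clone, leaving no inoculum differences to match.

Gate on live, single, red cells and calculate the percentage that are green. Flag concentrations that cause substantial death, and leave them out using one viability cutoff throughout.

Fit a four-parameter logistic curve against log concentration for each run. Average the three log EC50 values, calculate their confidence interval, and transform back. Report the maximum response too. If the curve never levels off before toxicity begins, say that the EC50 is poorly determined.

Findings on reporter layout differ among labs, so check responsiveness in your own line by plotting the TNF and vehicle controls beside each curve. Then report the potency as applying to this clone, since other integration sites may behave differently.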